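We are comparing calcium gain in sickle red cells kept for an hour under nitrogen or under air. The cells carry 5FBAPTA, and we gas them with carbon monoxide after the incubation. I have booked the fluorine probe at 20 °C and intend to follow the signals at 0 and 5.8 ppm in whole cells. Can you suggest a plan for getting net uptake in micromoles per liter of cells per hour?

In red cell spectra, chelated calcium is split between the 5.8 ppm signal and a broad one around 7.3 ppm, thought to be the same complex attached to protein. The latter vanishes at 20 °C, so your intended measurement could lose about a third of that calcium.

Change the booking to 37 °C and bring lysates, because the broad signal remains indistinct in whole cells. Sample each condition at zero and 60 minutes, keep your CO treatment, and rinse thoroughly with calcium-free saline so that medium calcium cannot reach the chelator. Then freeze and thaw.

Allow full relaxation between scans and fit three areas: free F, bound B and protein-associated P. Determine total chelator, C, in micromoles per liter of cells by adding a known quantity of its potassium salt. The hour's increase in C × (B + P)/(F + B + P) is the rate to compare between nitrogen and air.

Evidence for the size and identity of P is limited. Fit it in every sample, and verify that it grows when an ionophore lets calcium in.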